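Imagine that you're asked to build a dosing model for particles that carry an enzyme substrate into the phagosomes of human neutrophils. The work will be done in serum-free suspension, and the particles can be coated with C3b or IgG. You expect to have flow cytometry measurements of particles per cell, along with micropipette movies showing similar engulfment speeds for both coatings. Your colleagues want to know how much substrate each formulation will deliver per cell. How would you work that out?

You'll be tempted to multiply particles per cell by cargo per particle. But only internalized particles deliver to a phagosome, and the movies cannot supply that fraction. Neutrophils engulf pipette-delivered C3b and IgG beads with similar mechanics, yet in suspension they leave more of the bound C3b beads outside. If your carriers behave likewise, you would overestimate the C3b dose most.

So measure the fraction on your own particles. Attach an Atto647-labeled oligonucleotide, match opsonin densities, and shake ten particles per cell at 37°C for 25 minutes. Put the sample on ice and split it. Half receives buffer, and half receives complementary quencher at 1 µM final. Ten minutes later, fix and run the cytometer, making sure quenched free particles are dark.

Now subtract background and divide the quenched mean by the unquenched mean. Use means, because a cell stays positive with just one particle inside. For each donor and coating, multiply that fraction by total cell-associated particles per cell and by cargo per particle. Put that product in your dosing model.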